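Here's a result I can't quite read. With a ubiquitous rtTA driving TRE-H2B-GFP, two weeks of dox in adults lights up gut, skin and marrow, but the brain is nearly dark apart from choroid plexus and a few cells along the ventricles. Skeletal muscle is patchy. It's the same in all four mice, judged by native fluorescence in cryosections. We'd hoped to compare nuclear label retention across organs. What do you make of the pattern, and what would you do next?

The brain pattern most likely reflects poor dox penetration, since the choroid plexus lies outside the blood-brain barrier. TRE silencing or weak rtTA expression could contribute, and would better explain the patchy muscle.

First, stain existing sections for GFP to catch weak expression, and check rtTA by in situ hybridization. Then try 2 g/kg dox chow for four weeks. If the brain stays dark, give cultured slices 1 µg/ml dox. Induction implicates delivery, while failure despite rtTA suggests silencing. Pulsing from gestation may overcome both, with EdU as a fallback for dividing cells. Start around embryonic day 3, since an idle TRE can lose inducibility early in development. That timing may not hold for your line, so compare with a later start.

Hold off comparing organs until they load adequately, then normalize each to its own day-zero intensity and include no-dox controls. Neurons and myonuclei don't divide, so their retention won't indicate quiescent stem cells.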